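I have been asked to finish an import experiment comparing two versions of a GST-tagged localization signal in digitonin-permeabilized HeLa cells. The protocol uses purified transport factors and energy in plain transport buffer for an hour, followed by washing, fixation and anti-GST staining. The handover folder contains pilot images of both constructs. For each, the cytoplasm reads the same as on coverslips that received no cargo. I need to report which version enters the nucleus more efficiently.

Does the buffer need changing before I start? GST fusions can cling to what remains of the cytoplasm after digitonin and stay there through the washes. When that happens, the denominator of my nuclear-to-cytoplasmic ratio rises and import looks too weak. I would then include 0.01% Triton X-100 in the transport mix and verify that the nuclei stayed sealed.

But retained cargo would make the cytoplasm brighter than it is without cargo, and here the readings match for both constructs. There is nothing for a blocker to remove, so I will keep the existing buffer.

I will run the two proteins side by side at equal concentrations, with controls lacking receptor, energy or cargo, and my routine dextran exclusion check. After staining everything together, I will image at least 30 cells per condition at fixed settings. Because ratios become unstable when the corrected cytoplasmic signal is near zero, I will compare blank-subtracted nuclear intensities across independent preparations. The protocol can go ahead as written.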